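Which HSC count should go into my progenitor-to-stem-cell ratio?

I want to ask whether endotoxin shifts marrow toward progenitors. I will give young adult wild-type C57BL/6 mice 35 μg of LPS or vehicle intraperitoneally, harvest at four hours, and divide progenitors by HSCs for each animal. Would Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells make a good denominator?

Take CD201 out of the denominator. Under your conditions it drops sharply, while the Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ count holds steady. Requiring it shrinks your denominator and raises the ratio without demonstrating any stem cell loss. Using it instead of Sca-1 might do likewise. The conventional gate is not proven to identify true HSCs better, but it keeps the CD201 change out of your arithmetic. Divide by that count in both groups, and show CD201⁺ percentage, CD201⁺ number and staining intensity as separate results.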